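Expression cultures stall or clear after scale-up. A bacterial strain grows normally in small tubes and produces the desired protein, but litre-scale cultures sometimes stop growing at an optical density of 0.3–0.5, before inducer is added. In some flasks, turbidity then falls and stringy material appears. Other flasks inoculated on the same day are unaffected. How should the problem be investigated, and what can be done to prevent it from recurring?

This is most likely bacteriophage contamination. Clearing before induction, with stringy DNA released from lysed cells, is characteristic, and sporadic failures suggest that phage is entering individual flasks. Detergent residue can also affect some flasks and spare others. Leaky expression of a toxic protein or prophage induction is less likely, since either should affect parallel cultures more evenly.

A plaque test gives an answer overnight. Spin down a sample of failed culture, pass the supernatant through a 0.22 µm filter, and spot tenfold dilutions onto a soft-agar lawn of the plasmid-free host. Include sterile medium and filtrates from a healthy flask and the starter. Discrete plaques at high dilution confirm phage, whereas chemical inhibition fades on dilution without forming plaques. Record which flasks, shakers and medium batches were involved to help locate the source.

Meanwhile, autoclave affected cultures in their flasks, and do not try to harvest them, since aerosols spread phage. Discard open media and shared additives, autoclave glassware and closures, and clean shakers, pipettes and benches with 1% Virkon or, on compatible surfaces, freshly diluted 10% bleach. Ethanol alone is unreliable, and T1-like phages survive drying for long periods. Warn anyone sharing the equipment.

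Restart from a fresh transformation of clean cells, preferably a T1-resistant strain carrying a fhuA (tonA) mutation. This does not protect against all phages, so spot the filtrate on the new strain before scaling up. Avoid making stocks from surviving cultures, which may still carry phage. If lysis recurs, grow in another room with separate equipment while tracing the source.

If no plaques appear, compare your usual flasks with thoroughly rinsed or disposable ones, using the same starter and medium, and include an empty-vector culture. Failure confined to the usual glassware points to residue. Failure only with the expression plasmid points to toxicity, for which 0.5 to 1% glucose with lac-controlled systems, a tighter host and young starters grown at 30 °C usually help.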